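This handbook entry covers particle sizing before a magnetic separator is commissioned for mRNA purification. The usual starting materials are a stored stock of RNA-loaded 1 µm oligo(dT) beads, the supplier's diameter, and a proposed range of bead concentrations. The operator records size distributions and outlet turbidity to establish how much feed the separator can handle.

A size distribution reflects whatever travels as one particle, including clusters. Loaded beads can form clusters of about 3–6 µm within minutes in vigorously stirred water, yet remain near 1.1 µm in high-salt SDS buffer, contrary to simple screening arguments.

1. Test loaded beads in the real process buffer, because water can exaggerate capture and carboxyl substitutes behave differently.
2. Begin at the highest concentration, where growth is quickest.
3. Probe-sonicate before each run, since storage causes clumping even in lysis buffer. For 0.4 L, apply about 50 kW/m³ for one minute. Obtain power per volume by multiplying water's density, specific heat capacity and heating rate.
4. Size immediately, then every five minutes throughout separation, with microscopy as confirmation. Clustering reduces turbidity and improves capture, distorting breakthrough curves.
5. If size drifts, sonicate again or model the measured distribution, because a single diameter no longer applies.
6. Check binding capacity and RNA integrity, since dispersal does not prove that either survived.
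7. Assess lysates, washes and eluents separately, because these expectations rest on one bead type with purified RNA.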